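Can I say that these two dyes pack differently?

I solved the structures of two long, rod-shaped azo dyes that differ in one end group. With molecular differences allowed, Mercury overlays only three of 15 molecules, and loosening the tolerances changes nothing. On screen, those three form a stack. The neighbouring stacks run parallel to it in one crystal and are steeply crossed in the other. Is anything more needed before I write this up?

You can write it up now. Rod-shaped molecules need extra care when a comparison appears to succeed, since all 15 molecules may belong to one double layer that stacks differently in the two crystals. That is when you would enlarge the cluster to 20 or 30.

Your overlay already fails among the nearest neighbours, and you have seen that the mismatch is far from borderline. Adding more distant molecules cannot repair it. Report that the dyes are not isostructural, give your settings, and describe the common stack and its different surroundings.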